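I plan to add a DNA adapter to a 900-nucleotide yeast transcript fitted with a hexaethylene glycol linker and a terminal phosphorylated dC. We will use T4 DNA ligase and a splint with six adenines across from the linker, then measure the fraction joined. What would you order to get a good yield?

Order splints with two and six unpaired thymidines, and their adenine counterparts. At short model junctions, six adenines give roughly 10 to 40 times less product than six thymidines, so your long RNA needs checking.

Compare all four in duplicate at 2, 6 and 20 hours at 20°C, with ligase slightly above substrate, ATP at most 33 µM, and mismatched controls. Keep two thymidines if they lead with good yield and reject mismatches. Otherwise, screen one to eight thymidines alongside two adenines and choose on those same criteria.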